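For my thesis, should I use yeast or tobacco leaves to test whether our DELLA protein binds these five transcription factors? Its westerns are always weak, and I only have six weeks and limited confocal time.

Use yeast two-hybrid for all five, then confirm the best one or two in tobacco. Yeast needs no confocal time and lacks the gibberellin pathway that degrades DELLAs, which may be why your westerns are weak if they come from plant tissue. The main catch is that full-length DELLAs autoactivate strongly as bait, as do many transcription factors.

1. In weeks one and two, clone the DELLA's C-terminal GRAS region into pGBKT7, since it mediates most partner binding and autoactivates much less. Put the five factors in pGADT7. Sow Nicotiana benthamiana on day one, because it needs four to five weeks, and start the plant constructs too.

2. In week three, co-transform Y2HGold or AH109 with each pair and the empty-vector controls. Include a known partner, such as PIF3 or PIF4, to show that the bait works.

3. In week four, spot dilutions of three colonies per pair on −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−His/−Ade, scoring after three to five days at 30°C. Include 3-AT plates at 1, 5 and 10 mM to find the lowest dose that silences the bait alone. Check expression before trusting negatives, using an alkaline or TCA extraction to limit proteolysis.

4. In weeks five and six, confirm hits by split luciferase in leaves, which needs only a luminescence imager or plate reader. Infiltrate each Agrobacterium strain at about OD600 0.5 with P19, and read after two to three days with 1 mM luciferin. Use a stabilized DELLA lacking the DELLA motif, and put an unrelated nuclear protein control on the same leaf.

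If the truncated bait still autoactivates, use full-length DELLA as prey against factors lacking their activation domains. I'd go straight to tobacco if you already have plants and split-luciferase constructs, or expect binding to need a plant-specific modification. Keep BiFC as a last resort, since it uses confocal time and readily gives false positives.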